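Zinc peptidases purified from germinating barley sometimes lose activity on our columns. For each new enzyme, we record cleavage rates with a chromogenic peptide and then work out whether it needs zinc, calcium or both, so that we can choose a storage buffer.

1. Pilot both EDTA and 1,10-phenanthroline, separately, at 10 mM overnight beside a mock, because reversibility can differ. Collagenase T's peptidase domain recovers from EDTA with zinc plus calcium, yet neither metal nor both reverses phenanthroline treatment. Evidence across labs is mixed, so check each barley enzyme.
2. Desalt, then supply nothing, zinc, calcium or both, since single metals may fail.
3. Pick the chelator whose samples return closest to the mock given both metals. Stripping may leave substantial activity, so a few-fold rescue can be enough.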